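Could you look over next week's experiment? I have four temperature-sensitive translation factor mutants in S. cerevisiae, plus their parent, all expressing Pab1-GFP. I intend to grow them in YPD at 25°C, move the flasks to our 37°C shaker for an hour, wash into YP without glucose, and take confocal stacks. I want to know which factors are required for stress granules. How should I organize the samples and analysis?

The most important change is to cut that hour to about 10 minutes. An hour at 37°C can inhibit the granule response by itself. Your mutants could look defective next to unheated cells, or a real defect could vanish next to an equally inhibited parent. A heated, fed sample without foci won't reveal this, since it only shows that heat creates none.

1. **Pilot the parent.** Give it 0, 10, 20, 30 and 60 minutes at 37°C, followed by the full wash and imaging routine below. Define induction as the percentage of cells with foci in YP minus that in YPD. Use only a hold that leaves induction close to the unheated value. The timings rest on thin evidence, so trust your pilot.

2. **Split the cultures.** Grow all five strains to mid-log at 25°C and keep half of each there.

3. **Warm the other halves quickly.** Pellet them, resuspend in YPD already at 37°C, and hold for 10 minutes. A flask moved between shakers warms too slowly.

4. **Starve for 10 minutes.** Wash into YP, with parallel YPD washes, at each sample's current temperature. Staying warm should limit recovery of the mutant protein, though it adds heat exposure.

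5. **Image at once.** Score at least 100 cells per condition blind, in each of three biological replicates.

6. **Test the genotype-by-temperature interaction.** A hit should lose much more induction on warming than the parent does.

If the parent gives few granules, make the hold shorter or cooler. Don't starve longer, because granules can start dissolving by 30 minutes and slow mutants may catch up.

Some alleles may stay active through a brief shift. Retest negatives after an hour at 33°C, or use a repressible promoter with roughly 2.5 hours of doxycycline. Don't call any factor dispensable until you have confirmed that its protein or activity is gone.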